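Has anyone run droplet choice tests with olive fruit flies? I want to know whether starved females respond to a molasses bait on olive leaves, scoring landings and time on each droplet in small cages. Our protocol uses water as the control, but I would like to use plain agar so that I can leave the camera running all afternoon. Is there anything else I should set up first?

**Best answer:** Put agar and water side by side, with no bait, and see whether your flies treat them alike. Starved spotted-wing drosophila females on leaves in the lab certainly don't. Agar gets at least fivefold the visits and more than tenfold the time, and food baits don't always rise clearly above it. I can't tell you that olive flies share the habit, but if they do, your molasses could look good against one control and useless against the other.

Give that pairing around eight cages. Run another eight with molasses against water and eight with molasses against agar. Match the droplet volumes, keep adding water so it never dries, and check beforehand in an empty cage that the gel keeps its form all afternoon. A 12% gel is a sensible start. Resist subtracting the agar score from other cages, as it can depend on the alternative offered.

If the controls come out similar, stay with water and replenish it. If agar wins and your molasses conclusion changes, report both, then offer an inert bead to test for attraction to objects generally.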